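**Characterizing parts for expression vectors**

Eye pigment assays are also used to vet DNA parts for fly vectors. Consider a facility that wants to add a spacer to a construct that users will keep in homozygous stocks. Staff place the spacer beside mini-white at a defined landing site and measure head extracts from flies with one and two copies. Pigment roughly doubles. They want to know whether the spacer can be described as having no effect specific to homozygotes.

A doubling cannot establish this. At some positions, the unmodified reporter yields several times more pigment than copy number predicts, and a part that holds the increase to twofold is causing pairing-sensitive silencing.

Put the spacer-free reporter into the same site and assay both zygosities of both lines, matching age and sex. Divide the spacer line's heterozygote/homozygote ratio by that of the spacer-free line. A result near 1 supports the description at that site. If the spacer-free line rose sixfold, however, the result would be (1/2)/(1/6) = 3, indicating silencing.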